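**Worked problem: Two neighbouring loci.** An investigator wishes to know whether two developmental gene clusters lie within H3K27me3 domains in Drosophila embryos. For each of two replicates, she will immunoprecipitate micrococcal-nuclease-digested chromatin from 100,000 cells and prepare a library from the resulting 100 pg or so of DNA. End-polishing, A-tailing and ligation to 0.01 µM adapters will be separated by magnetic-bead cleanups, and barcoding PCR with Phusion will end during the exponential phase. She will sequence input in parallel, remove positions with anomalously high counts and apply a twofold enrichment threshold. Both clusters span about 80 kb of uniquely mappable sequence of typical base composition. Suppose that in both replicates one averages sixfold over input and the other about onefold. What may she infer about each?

She may infer that the sixfold cluster lies within an H3K27me3-enriched domain in these embryos, and that the onefold cluster shows no such enrichment. The first is well above her twofold threshold and the second well below it, in both replicates.

The feature that deserves a moment's thought is the small amount of DNA. Losses during cleanup and ligation, followed by PCR, can leave a library built from so few molecules that some regions are overrepresented and others drop out by chance. To matter here, that would have to create a sixfold difference averaged across 80 kb, twice independently.

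A rough calculation shows that it would not. One hundred picograms of nucleosome-sized DNA is about 600 million fragments. Even if only 1% became sequenceable molecules, there would be some six million. An 80 kb region is roughly 0.05% of the fly genome, so at onefold it would be represented by about 3,000 independent molecules. Sampling error on that number is around 2%. Individual nucleosome positions may be noisy, but each cluster averages over more than 400 of them.

Systematic bias is also a poor explanation. Both regions are uniquely mappable and of ordinary base composition, so neither should be strongly favoured in amplification or alignment. Stopping PCR in the exponential phase limits distortion, the input accounts for differences in nuclease digestion and copy number, and removing anomalous positions prevents a few spikes from driving an average.

The measurements describe the pooled cell population, and onefold means no enrichment relative to the genome-wide average, which need not mean that no nucleosome there carries the mark. At the scale of her question, the result is clear: she should score the first cluster as inside an H3K27me3 domain and the second as outside one.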